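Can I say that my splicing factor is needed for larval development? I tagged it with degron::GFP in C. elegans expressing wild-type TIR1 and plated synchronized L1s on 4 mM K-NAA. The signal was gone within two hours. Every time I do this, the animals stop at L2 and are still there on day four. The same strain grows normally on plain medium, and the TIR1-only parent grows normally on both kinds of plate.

The phenotype of a degron strain can depend on which auxin it receives, even when GFP disappears equally well. That matters when worms develop normally or show only a weak defect, because animals that grow up on K-NAA may arrest on IAA. Such results need testing on each compound at 4 mM before anyone accepts a negative.

Your worms arrest reproducibly, so you have no negative to question. Yes, you can conclude that the protein is required for larval development. Even normal growth on IAA would not cancel this result, and you do not need those extra plates to make the claim.

Your controls already address the usual alternatives. The healthy parent shows that K-NAA and TIR1 do not stop growth by themselves. The untreated strain shows that the tag is tolerated, and following the animals to day four separates arrest from a simple delay.

Report the percentage arrested and the number scored in each replicate, alongside the controls. Describe the phenotype as L2 arrest on 4 mM K-NAA applied from L1.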